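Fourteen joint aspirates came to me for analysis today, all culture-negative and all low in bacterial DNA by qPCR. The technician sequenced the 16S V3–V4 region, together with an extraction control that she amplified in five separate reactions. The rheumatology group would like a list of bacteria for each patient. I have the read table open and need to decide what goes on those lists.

Most people would subtract the control and report the remainder. That would leave me false positives, because reagent templates averaging a copy or less per reaction can hit an aspirate and miss every control.

First, do all five control reactions share a dominant contaminant? If they do, I'll call its read share in each individual aspirate C. Taxa exceeding C get reported. Those below roughly 0.2 × C get omitted. Anything between is "likely", provided the controls lack it. Where no dependable C exists, I'll amplify replicates and believe only repeatable taxa unexplained by controls.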